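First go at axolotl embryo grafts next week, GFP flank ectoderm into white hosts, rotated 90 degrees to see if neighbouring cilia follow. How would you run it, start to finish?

I'd graft at early neurula, around stages 14 to 15, and add younger and older sets later, since polarity may already be fixed.

1. Prepare agarose dishes with embryo-sized wells, tungsten needles, a hair loop and sterile 1x Steinberg's solution with about 50 µg/ml gentamicin.
2. Dejelly stage-matched embryos, rinse well and remove the vitelline membranes just before operating.
3. Cut a roughly 0.5 mm square of host flank ectoderm, leaving mesoderm intact. Take a matching donor piece from the same side and position.
4. Transfer immediately, outer face up, always rotating the same way. A Nile blue spot on one edge helps you keep track.
5. Hold it under a coverslip fragment for 20 to 30 minutes. Once healed, photograph it, move to dilute saline and keep at 16 to 18°C.
6. At tailbud stages, film fluorescent beads moving over the flank, then fix in 4% paraformaldehyde and stain for GFP, acetylated tubulin and basal body polarity markers. Flow alone can mislead, because graft currents sweep over host cells.
7. Score host orientation blind against distance from the GFP border, treating embryos as replicates.

Aim for ten healed rotated grafts, ten unrotated grafts and some unoperated siblings. Spend the first session practising on spares, and keep naked embryos submerged, because the surface film tears them apart.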